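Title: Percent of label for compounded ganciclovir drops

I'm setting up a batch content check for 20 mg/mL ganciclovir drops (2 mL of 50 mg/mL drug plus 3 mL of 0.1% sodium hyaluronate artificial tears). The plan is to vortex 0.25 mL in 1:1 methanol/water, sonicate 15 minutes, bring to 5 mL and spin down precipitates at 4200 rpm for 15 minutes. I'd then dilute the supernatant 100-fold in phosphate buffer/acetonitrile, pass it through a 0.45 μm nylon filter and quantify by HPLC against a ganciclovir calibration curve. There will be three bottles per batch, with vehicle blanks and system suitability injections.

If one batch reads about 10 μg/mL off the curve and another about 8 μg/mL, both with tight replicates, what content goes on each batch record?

Let's follow the drug from the bottle. We put 100 mg into 5 mL, giving 20 mg/mL, so a well-mixed 0.25 mL sample holds 5 mg. Bringing that to 5 mL gives 1 mg/mL, and the next 100-fold dilution gives 10 μg/mL. Our overall factor is 2,000.

Could some leave with the hyaluronate in the pellet? The drops contain 0.06% polymer, so our sample has just 0.15 mg against 5 mg of drug. To lose 20%, we would need the polymer to hold nearly seven times its own weight, or about ten drug molecules per disaccharide. Ganciclovir is small, polar and neutral or anionic here, so it has little reason to bind a polyanion. Liquid trapped in the pellet doesn't change the supernatant concentration, because we made up to volume before spinning. The drug shouldn't precipitate there either, since 1 mg/mL is below even its neutral water solubility of roughly 3 mg/mL, and brief sonication won't appreciably degrade it.

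Next we reach the nylon filter, where the drug is dilute enough for adsorption to be conceivable. But such a hydrophilic compound should bind weakly, and discarding the first portion of filtrate takes care of small losses. Both batches also meet the same membrane in the same solvent, so filtration is a poor explanation for one reading on target and the other a fifth lower.

We can therefore take the readings as they stand. The 10 μg/mL batch goes on the record as about 20 mg/mL, or 100% of label, and the 8 μg/mL batch as about 16 mg/mL, or 80% of label. The second falls outside a usual 90 to 110% limit, so we hold it and open an out-of-specification investigation.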